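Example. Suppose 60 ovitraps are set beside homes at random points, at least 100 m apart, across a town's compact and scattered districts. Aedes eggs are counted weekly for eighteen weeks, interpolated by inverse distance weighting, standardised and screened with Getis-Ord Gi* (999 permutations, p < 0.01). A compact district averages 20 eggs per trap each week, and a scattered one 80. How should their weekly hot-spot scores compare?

An egg reaches the count only if a female chooses the trap over other containers and the egg stays on the collected substrate. Compact districts may spread laying across more competing containers, so fewer eggs per trap need not mean fewer mosquitoes per hectare or per resident. That limits interpretation, but cannot change a ranking calculated from the stated counts.

Interpolation then makes weighted averages of nearby traps. It blurs district boundaries, but would erase a fourfold contrast only if the districts were small or interwoven relative to trap spacing. Town-wide standardisation subtracts a common mean and divides by a common standard deviation, preserving the order. Gi* then compares each neighbourhood with the whole map, without reference to housing density.

Interpolated cells are not independent, however, so permuting them overstates significance. This affects the area flagged at p < 0.01 much more than the direction of the contrast.

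The scattered district should therefore have the higher weekly scores, generally positive and more often flagged as hot, while the compact district should score lower, generally negative if these two levels bracket the town mean. The scores will not be in a fourfold ratio, and they describe relative egg catch per trap.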